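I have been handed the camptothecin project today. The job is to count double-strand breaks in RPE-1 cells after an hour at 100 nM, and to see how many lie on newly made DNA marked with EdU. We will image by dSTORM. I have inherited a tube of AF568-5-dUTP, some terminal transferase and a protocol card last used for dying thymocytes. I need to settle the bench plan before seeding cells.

What does my readout demand that the card's did not? A dying thymocyte scores positive even if many ends go unlabelled, whereas I lose a data point with every invisible break. The card calls for one hour and excess natural dNTPs as spacers. If the enzyme takes those much more readily than the bulky dye, as seems likely, some tails will never acquire a fluorophore. Getting dye onto more ends therefore comes before brightness.

So I will let the dye dominate, at 50 µM against 10 µM total dNTPs, and run 12 hours at 37 °C in a dark, damp chamber. Each pre-extracted, fixed coverslip gets 100 µL with about 4 µL of kit enzyme. Washing, blocking and the click reaction follow.

The mechanism is only inferred, so I will titrate time and dNTPs on identically treated cells, seeking a plateau in background-subtracted counts with little signal when enzyme is omitted.

For EdU overlap, I will divide observed overlaps by their mean over about 20 random repositionings of one channel within each nucleus. I also need untreated cells, because their replication sites already exceed chance.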